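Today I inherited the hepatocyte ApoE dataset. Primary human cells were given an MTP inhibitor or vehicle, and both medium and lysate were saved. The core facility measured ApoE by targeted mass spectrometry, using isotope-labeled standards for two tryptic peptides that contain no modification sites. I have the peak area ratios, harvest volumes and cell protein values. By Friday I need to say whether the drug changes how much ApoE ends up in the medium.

If these were WUE-4 blots, I would want neuraminidase and mock digests first, because MTP inhibition can raise ApoE sialylation and that antibody under-reports sialylated forms. But these numbers come from unglycosylated peptides, with no antibody involved. Sialic acid elsewhere on the protein won't dim them, so I can use the data as they are.

I'll check that the two peptides agree, multiply each sample-to-standard ratio by the amount spiked, and scale to the whole well. Then I'll normalize to cell protein and compare drug with vehicle, reporting net accumulation in the medium.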